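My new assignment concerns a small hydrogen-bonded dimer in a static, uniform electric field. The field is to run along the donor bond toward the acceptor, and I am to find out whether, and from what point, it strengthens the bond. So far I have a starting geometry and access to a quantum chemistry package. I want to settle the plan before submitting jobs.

The biggest decision is what I call strength. Contact length can level off while binding grows, and the contact force constant gives curvature rather than depth. I will use binding energy against monomers in the same field.

First I will optimize the dimer and calculate harmonic frequencies at each field with CCSD/aug-cc-pVTZ, turning off automatic reorientation and following one conformer from zero upward. Each monomer gets its own optimization at each field, dipole aligned. With zero-field monomers, I would mistake their individual stabilization for bonding.

Next come CCSD(T) energies at the basis set limit, using (64E₄ − 27E₃)/37 for the quadruple- and triple-zeta correlation energies. I will plot D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F), stating that it includes deformation and reorientation costs. A higher D means a stronger bond.

For corroboration, I will pick out the donor stretch by its displacements and calculate Δν = ν(F) − ν(0), with isolated monomers as controls. I am looking for a growing red shift and a lengthening donor bond. Plotting Δν against D should show qualitative agreement above roughly 0.5 V/Å. Near that field, a red shift can accompany flat or slightly reduced binding, and D wins any disagreement. Bends can shift either way, so I will not lean on them.

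To check the mechanism, I will run symmetry-adapted perturbation theory with the field on. Its total should be compared with the coupled-cluster interaction energy of monomers frozen in their dimer geometries and orientations. I expect electrostatics to give about half or more of the attraction, induction to rise from about a fifth, and dispersion's share to shrink. Charge transfer should grow at stronger fields.

The evidence behind these expectations is limited, so I must locate my own onset and avoid extending it to liquids. I will also watch for floppy dimers becoming unstable, reorientation if the field is reversed, and convergence failures beyond about 1.5–2.5 V/Å.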